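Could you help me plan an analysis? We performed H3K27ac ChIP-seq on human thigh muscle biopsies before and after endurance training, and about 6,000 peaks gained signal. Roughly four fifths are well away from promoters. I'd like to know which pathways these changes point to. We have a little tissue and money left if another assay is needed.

Save the tissue, because pooled public contacts are generally adequate for pathway analysis. Here is my plan.

1. Allocate peaks within 5 kb of a transcription start to the nearest gene.
2. Collect DNase sites and CAGE enhancers across cell types and subtract promoter windows. Keep their native widths, as padding to 1 kb tends to degrade results.
3. Attach every target supported by direct ChIA-PET contacts or by CAGE or DNase correlations. This recovers genes that proximity overlooks.
4. Send all other peaks to the gene with the nearest start site.
5. Run Poly-Enrich so that genes owning more sequence get no unfair advantage.

Step 4 is the decisive one. Using only documented links may feel more rigorous, but many working muscle enhancers will be absent from the catalogs, and deleting them drains your power to detect pathways.

Expect the clearest gain over simple proximity among distal peaks, and a modest one with promoters included. Before claiming that a particular enhancer controls a particular gene, seek stronger evidence from muscle itself.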